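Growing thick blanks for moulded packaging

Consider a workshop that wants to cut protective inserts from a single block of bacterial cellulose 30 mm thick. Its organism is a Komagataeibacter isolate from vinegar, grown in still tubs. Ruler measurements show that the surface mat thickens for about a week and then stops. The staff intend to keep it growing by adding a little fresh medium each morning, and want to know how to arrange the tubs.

Even gentle feeding can submerge a floating mat, so that new mats form above it without bonding. Anchor the first one by fixing woven stainless steel mesh, rigid and level, at the initial liquid surface. Choose openings near 1 mm, because cellulose must grow into them. Openings around 0.2 mm give no hold, whereas 2 mm openings retain more material at harvest. Once the mat forms, add a 1 mm depth of medium daily. These sizes rest on limited experience with one strain, so try neighbouring values and examine grip, layer separation and peeling loss.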